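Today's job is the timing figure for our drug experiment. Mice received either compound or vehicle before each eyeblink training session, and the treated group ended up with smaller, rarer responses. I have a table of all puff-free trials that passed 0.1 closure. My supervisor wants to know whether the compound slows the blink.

Simple means could mislead me. Stray eyelid movements cross 0.1 at random moments, and the treated mice will have proportionally more of them, which can fake slowing of both onset and peak. I'll plot size against latency to look for that scatter and verify that the groups' sizes overlap. My main fit for each measure will be `latency ~ treatment + amplitude + factor(session) + (1|mouse) + (1|mouse:session)`, using raw trial amplitudes. If the delay vanishes, poorer learning may explain it. The drug might really change both properties, so the unadjusted result goes beside it.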